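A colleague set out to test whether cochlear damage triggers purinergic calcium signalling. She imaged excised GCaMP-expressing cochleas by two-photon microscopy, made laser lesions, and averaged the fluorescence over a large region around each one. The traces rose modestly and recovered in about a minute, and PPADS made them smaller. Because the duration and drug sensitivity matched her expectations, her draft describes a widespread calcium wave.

The draft needs one more comparison. Lesioned cochlear epithelium can brighten with no indicator present, and that signal shares both the duration and the PPADS sensitivity she relies on. Its magnitude is not well established, so she should measure it by ablating several indicator-negative littermates under identical conditions, with and without PPADS. She should then compare absolute increases above baseline between genotypes. Her interpretation holds if the brightening traces expressing cells and both its amplitude and its drug-induced decrease clearly surpass those controls. For now, she has shown only a drug-sensitive rise in fluorescence.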